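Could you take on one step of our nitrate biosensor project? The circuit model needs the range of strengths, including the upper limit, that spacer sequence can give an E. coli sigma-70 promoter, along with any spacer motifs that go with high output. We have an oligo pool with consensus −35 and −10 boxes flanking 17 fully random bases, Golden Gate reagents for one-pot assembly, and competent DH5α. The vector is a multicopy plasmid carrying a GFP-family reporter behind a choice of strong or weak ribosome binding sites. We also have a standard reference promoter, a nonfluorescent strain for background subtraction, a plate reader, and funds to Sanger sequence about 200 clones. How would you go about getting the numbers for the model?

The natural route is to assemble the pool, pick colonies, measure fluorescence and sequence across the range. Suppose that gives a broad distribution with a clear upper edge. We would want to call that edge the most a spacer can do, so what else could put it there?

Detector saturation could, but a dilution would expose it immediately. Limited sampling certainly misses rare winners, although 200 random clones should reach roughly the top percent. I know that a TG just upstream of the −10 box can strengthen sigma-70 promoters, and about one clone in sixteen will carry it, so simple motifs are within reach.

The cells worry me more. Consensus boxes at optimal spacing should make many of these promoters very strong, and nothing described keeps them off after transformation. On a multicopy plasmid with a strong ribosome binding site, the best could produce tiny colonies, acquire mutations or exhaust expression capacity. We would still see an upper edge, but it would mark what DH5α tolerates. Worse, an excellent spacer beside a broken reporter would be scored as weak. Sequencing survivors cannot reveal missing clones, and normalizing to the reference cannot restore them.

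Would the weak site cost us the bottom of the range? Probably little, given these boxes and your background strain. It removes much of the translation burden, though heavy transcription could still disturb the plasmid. The weak site does nothing to reduce how often the promoter fires, so I cannot assume it rescues the best variants. Retesting the winners would not settle that either, since they have already passed the filter. The loss has to be measured at cloning, against a pool that has no reason to harm its host.

I would therefore build the library with the weak site and, in parallel, a promoterless version carrying the same 17 random bases. Use equal DNA, one batch of competent cells and triplicate assemblies, and count the colonies. A reproducible shortfall with intact boxes would estimate how much of the library never grew.

Measure background-subtracted output in exponential growth against the reference, then sequence about 110 random library clones, 40 from the extremes and 50 controls. That figure of one in sixteen for TG holds only without selection, which makes it a useful test. If TG or any other motif is far more frequent in the library than in the control, it probably helps cells survive, and it could do so by damping an otherwise intolerable promoter.

Matching counts and composition would justify using the distribution as measured. If they differ, which I think is a real risk, the model should take our highest value only as a lower bound on the ceiling, with no enriched motif credited for high output.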